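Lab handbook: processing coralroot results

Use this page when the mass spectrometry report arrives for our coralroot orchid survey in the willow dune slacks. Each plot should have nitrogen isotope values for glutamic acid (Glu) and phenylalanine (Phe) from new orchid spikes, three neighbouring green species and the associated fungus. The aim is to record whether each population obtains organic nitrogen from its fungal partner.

1. Keep Glu and Phe separate. Fungi raise Glu and the orchid raises Phe, so their difference misleadingly looks autotrophic.
2. Subtract the plot's green-plant mean from each orchid value, because baselines vary locally.
3. Separately, subtract the fungal values from the orchid's. Expect little change in Glu but roughly 10–20‰ more in Phe, which does not retain its source value.
4. Record support when both clearly exceed the neighbours' spread and Phe gains more over the fungus.
5. Cross-check with bulk isotopes, since evidence for these offsets remains limited.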